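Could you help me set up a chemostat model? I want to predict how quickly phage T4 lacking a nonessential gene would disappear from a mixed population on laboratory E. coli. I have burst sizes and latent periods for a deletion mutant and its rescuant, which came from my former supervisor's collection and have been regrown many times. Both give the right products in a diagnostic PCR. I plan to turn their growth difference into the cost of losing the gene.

First, sequence the full genomes of the two lysates you measured, along with their parent if available. Your model would charge every difference between them to one gene. After repeated regrowth, plaque picks or a swapped tube, stocks from a good collection can pass PCR yet be a dozen or more protein-altering mutations apart. These could inflate or hide the cost, and doubling a small cost roughly halves the predicted time to disappearance.

Second, map the reads to a common reference, verify the deletion's limits, and tabulate small variants, missing segments and foreign DNA. Note coding effects and unresolved regions, and divide supporting reads by depth to spot mixtures.

Third, compare the stocks. If the deletion alone separates them, use your measurements as its cost, remembering that adjacent genes may contribute. Otherwise, derive a new pair from one clone, resequence it, and repeat the measurements.

Finally, put those burst sizes and latent periods into the model with their uncertainties. Label any earlier simulation as describing two stocks whose backgrounds are unverified.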